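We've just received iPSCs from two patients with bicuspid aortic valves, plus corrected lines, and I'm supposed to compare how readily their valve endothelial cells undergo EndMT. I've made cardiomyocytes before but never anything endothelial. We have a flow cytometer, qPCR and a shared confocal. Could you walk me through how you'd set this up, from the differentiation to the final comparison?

I'd make endocardial-like cells by adapting a published protocol: induce cardiac mesoderm with CHIR, as for cardiomyocytes, then follow its BMP10, FGF2 and VEGF schedule. Alternatively, make monolayer progenitors with Wnt3a/BMP4 then FGF2/BMP4, and specify with only 100 ng/mL VEGF in E6, since adding BMP4 and TGFβ1 may cause later mesenchymal drift. Allow two to three weeks and practise on one corrected line.

Enrich with CD144 beads, aiming for over 90% CD31/CD144 double positives by flow, and check NFATC1, NPR3 and GATA4 by qPCR. Drift varies between labs, so check that each line's untreated cells keep these markers through the assay.

At matched early passage and density on fibronectin, remove any SB431542, reduce VEGF and give 0, 1 or 10 ng/mL TGFβ2 for two and six days, keeping extra controls in full VEGF. The low TGFβ2 dose helps reveal sensitivity differences.

Make CD144 loss by flow your primary readout, supported by SNAI1, SNAI2 and TAGLN qPCR and VE-cadherin/SM22 imaging. Run each patient beside its correction in at least three independent differentiations, comparing baseline and induction within pairs, with differentiations as your replicates.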